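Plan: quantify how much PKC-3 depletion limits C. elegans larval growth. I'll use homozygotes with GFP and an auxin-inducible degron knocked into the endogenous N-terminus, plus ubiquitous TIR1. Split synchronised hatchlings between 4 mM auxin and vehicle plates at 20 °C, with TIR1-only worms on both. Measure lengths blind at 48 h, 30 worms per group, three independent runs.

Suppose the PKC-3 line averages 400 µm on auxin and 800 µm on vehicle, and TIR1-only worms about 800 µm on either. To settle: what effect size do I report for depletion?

Auxin lets TIR1 recruit the degron-tagged protein for ubiquitination and proteasomal destruction, typically within hours, which is short against a 48 h assay. Both endogenous copies are tagged, so auxin versus vehicle compares depleted and undepleted worms of the same genotype.

The tag, or some auxin-independent degradation by TIR1, could impair PKC-3 even on vehicle and make that comparison understate the effect. For this to matter, the tagged worms would have to be short already. They reach 800 µm, the same as TIR1-only worms, so the reference is sound. TIR1-only worms also reach 800 µm on 4 mM auxin, leaving no drug effect to subtract.

The effect is therefore (400 − 800) − (800 − 800) = −400 µm, or a length ratio of 0.50. Calculate the difference and ratio within each run, then give the mean and 95% confidence interval across the three runs, treating runs as the replicates.

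Label this as body length at 48 h. Hatchlings start at roughly 250 µm, so length gained falls by roughly 70% (150 versus 550 µm), but that figure is an estimate unless starting lengths are measured.

Report that PKC-3 depletion from hatching reduced mean body length at 48 h by 400 µm, or 50%, relative to vehicle, with no apparent effect of auxin on TIR1-only controls.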